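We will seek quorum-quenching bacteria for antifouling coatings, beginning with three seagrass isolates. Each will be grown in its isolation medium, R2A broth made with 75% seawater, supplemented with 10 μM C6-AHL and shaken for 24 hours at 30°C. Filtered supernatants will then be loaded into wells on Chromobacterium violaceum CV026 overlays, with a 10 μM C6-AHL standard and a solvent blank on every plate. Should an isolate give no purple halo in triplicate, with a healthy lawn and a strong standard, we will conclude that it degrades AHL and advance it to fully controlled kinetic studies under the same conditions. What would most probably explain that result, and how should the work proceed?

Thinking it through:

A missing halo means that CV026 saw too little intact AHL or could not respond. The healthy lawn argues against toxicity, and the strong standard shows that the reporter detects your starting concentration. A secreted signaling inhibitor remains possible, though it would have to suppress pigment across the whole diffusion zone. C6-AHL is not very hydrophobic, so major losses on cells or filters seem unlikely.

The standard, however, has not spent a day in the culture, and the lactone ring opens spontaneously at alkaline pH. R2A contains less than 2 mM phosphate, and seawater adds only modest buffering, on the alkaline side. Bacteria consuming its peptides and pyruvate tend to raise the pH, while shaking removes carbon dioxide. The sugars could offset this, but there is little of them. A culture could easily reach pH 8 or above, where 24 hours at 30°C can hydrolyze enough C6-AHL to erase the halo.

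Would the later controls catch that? Perhaps, but only after you had chosen isolates and built kinetic studies around them. And since seawater is already alkaline, the loss might need no bacteria at all.

Here I rely on limited experimental evidence, as the recipe alone would not tell me. R2A made with 75% seawater can abolish the CV026 response to 10 μM C6-AHL in 24 hours with no cells present. Ring opening is only one possible cause, alongside interference with the reporter, so buffering cannot be assumed to cure it.

The medium is therefore the likeliest explanation. All three isolates would look like degraders, and you could spend the coating work on strains with no activity.

Grow them in seawater R2A, but move the AHL incubation into PBS. Pellet 0.5 mL of turbid culture, remove all the medium, wash once, and resuspend in 0.5 mL of PBS with 10 μM C6-AHL. Shake at 30°C for up to 24 hours beside cell-free PBS containing the same AHL, and confirm that the final pH is below 7.5 before loading the supernatants.

Advance an isolate only if its halo shrinks or vanishes while that incubated control is clearly purple, and run its kinetics in PBS too.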